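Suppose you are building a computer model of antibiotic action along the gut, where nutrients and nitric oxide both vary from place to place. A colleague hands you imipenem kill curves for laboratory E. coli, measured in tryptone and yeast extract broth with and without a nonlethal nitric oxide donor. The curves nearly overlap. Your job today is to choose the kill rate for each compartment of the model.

You will be tempted to give nitric oxide a coefficient of zero everywhere. But think about what those cells were eating. Imipenem killing seems to need proton motive force, and richly fed E. coli can apparently maintain it with their oxidases inhibited. On salts and glucose, the same donor dose may let most cells survive. Your zero would carry a property of the broth into every compartment.

So ask your colleague for parallel curves in broth and in minimal medium with 0.4% glucose, using exponential cells at matched density, aeration and doses. Each medium needs untreated, donor, drug and combination flasks. Ask also for a nonlethal uncoupler, around 50 micromolar CCCP, alone and with drug, to show that draining the membrane's energy can protect. Then have them read DiSC3(5) fluorescence after fifteen minutes of nitric oxide, against untreated and depolarized references. Brighter means more depolarized.

If minimal medium gives more depolarization and more protection, your coefficient must depend on nutrition. The mechanism is still tentative, so track growth too, since arrest might contribute.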